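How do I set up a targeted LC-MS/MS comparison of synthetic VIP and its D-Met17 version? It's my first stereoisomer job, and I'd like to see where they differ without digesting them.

Compare retention and fragment intensity ratios, since the masses are identical.

1. Inject each separately at about 1 µM, then mixed, on C18 with 0.1% formic acid. Start with 15 to 35% acetonitrile over 40 minutes.
2. Target 4+ and 5+ (monoisotopic m/z 831.95 and 665.76 for amidated VIP), isolating the isotope envelope. Compare both, since one charge can fragment well yet hide the site.
3. Try normalised HCD energies of 15, 20, 25 and 30 separately, recording full spectra.
4. Alternate five injections of each at the setting with most contrast. Normalise to total matched fragment intensity and find differences well beyond replicate scatter.

Watch doubly charged y10 and y11 first, as cleavage just C-terminal to a central D-residue can increase, though VIP may behave differently. Also check y12, y13 and b15 to b18. Differences can appear elsewhere and only suggest the region. If they're slight, try a shallower gradient or 3+, though lower charge may reveal less. Use fresh solutions in low-binding vials, because VIP adsorbs and its methionine oxidises.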